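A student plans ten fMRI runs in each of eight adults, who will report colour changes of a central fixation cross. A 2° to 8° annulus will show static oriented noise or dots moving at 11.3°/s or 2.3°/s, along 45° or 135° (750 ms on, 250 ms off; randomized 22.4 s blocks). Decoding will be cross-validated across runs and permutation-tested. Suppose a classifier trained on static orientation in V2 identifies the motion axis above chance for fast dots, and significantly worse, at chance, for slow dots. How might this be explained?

The telling detail is that the classifier learns only from static patterns, so whatever transfers must be shared between stationary orientation and fast motion. Could tracking the dots supply that signal? Eye movements would have to differ between the two static orientations, recur in matching form with fast dots, and vanish with slow ones. That is unlikely. Static noise offers nothing to pursue, slow dots are readily trackable too, and the colour task holds gaze centrally while the stimuli appear briefly in a surrounding annulus. Pursuit would also reduce the fast dots' motion across the retina.

The best explanation is motion streaks. Over a visual integration time of roughly 100 ms, fast dots travel about 1.1°, leaving an elongated trace parallel to their path. This drives some of the same orientation-selective V2 populations as static noise at that angle, so the classifier recognises the axis. Slow dots travel only about 0.2°, giving too little elongation for detectable transfer. V2 thus appears to represent fast motion partly as orientation along its trajectory.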